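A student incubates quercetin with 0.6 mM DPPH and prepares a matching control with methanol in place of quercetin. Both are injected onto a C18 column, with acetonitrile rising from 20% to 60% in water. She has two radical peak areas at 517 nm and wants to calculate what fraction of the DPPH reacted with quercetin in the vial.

Let C be the starting concentration and S the concentration scavenged. She wants S/C. However, a water-rich separation reduces a further amount, L, before detection.

Treating L as fixed, with detector response k, the control area is k(C − L) and the sample area is k(C − S − L). Therefore:

(control − sample)/control = S/(C − L).

The usual calculation thus overstates the truth by C/(C − L). If L were 0.3 mM, her answer would double. Once L reaches C, even the control peak vanishes, which can happen at 1 mM.

She therefore needs C to be much larger than L. Since lost radical becomes DPPH-H, the ratio of radical to DPPH-H reveals when losses cease to dominate. She should inject DPPH alone across 0.5–3 mM under identical conditions, integrate the two forms at 517 and 330 nm respectively, and locate the ratio's plateau with the detector unsaturated.

She then repeats the reaction on that plateau, provisionally at 2.5 mM, with quercetin scaled up. Fixed loss is only an approximation, so her measured plateau takes precedence.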